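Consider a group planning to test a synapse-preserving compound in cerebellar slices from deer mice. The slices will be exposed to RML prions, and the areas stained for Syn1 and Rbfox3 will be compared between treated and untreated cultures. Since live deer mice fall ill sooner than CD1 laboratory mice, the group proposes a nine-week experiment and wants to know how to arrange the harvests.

The course of disease in an animal is a poor calendar for its cultured tissue. RML replicates only about a quarter as fast in deer mouse cerebellar slices as in CD1 ones. Even CD1 slices, where load plateaus near day 77, show no detectable neuronal or synaptic loss until about day 140, in all likelihood because prions grow at the live-mouse rate and injury follows weeks after they peak. Expect deer mouse slices to take at least as long, and check the date directly.

Titrate the inoculum and run a pilot on two preparations. Each needs untreated infected slices, same-age slices given uninfected homogenate, and infected slices receiving a recognised anti-prion compound. Measure granule-layer staining on days 84, 112, 140 and 168. Reserve spare slices for later harvests, because the CD1 comparison window of days 140–168 may come too soon. Keep a backup batch, and use the uninfected slices to follow how well the tissue ages.

The group should drop the nine-week endpoint and hold the compound until the pilot finds an age at which infection reduces staining and the reference treatment preserves it.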